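When does a tool start producing the result? I've been reading about measuring heme reduction by yeast. Stripping heme off the cells with 40% pyridine inflates the answer, probably because damaged cells spill reductants. A minute or two in 10% is the recommended treatment.

Fly smell neurons offer another example. The toxin used to silence them also injures their axons, especially when strongly expressed, so structural damage can be credited to silence. In both, more treatment than the cells can bear contaminates the measurement.

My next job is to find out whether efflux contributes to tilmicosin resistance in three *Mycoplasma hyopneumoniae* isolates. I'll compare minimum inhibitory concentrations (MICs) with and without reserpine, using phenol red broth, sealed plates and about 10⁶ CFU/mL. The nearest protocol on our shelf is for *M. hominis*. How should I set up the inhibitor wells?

Reserpine is my pyridine or toxin, and growth is what must stay intact. Sluggish cultures would leave wells red, and I'd mistake that for restored antibiotic sensitivity.

The analogies can't supply a dose. It is simply a fact about *M. hyopneumoniae* that the customary 20 µg/mL inhibits it, while 5 spares the few strains examined and can still lower MICs enormously. I'll start at 5, with an antibiotic-free series of 0, 5, 10 and 20 in matched solvent. Any lag in color at about 48 hours disqualifies a dose. Then I'll count colonies daily for 96 hours, looking for overlapping curves with and without reserpine.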